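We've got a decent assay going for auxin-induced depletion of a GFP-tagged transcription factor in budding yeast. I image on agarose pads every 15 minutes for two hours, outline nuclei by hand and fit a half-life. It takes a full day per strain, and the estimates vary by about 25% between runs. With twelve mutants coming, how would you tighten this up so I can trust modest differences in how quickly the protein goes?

I'd automate the segmentation, sample the early decay more densely and include the reference strain in every run. Auxin degrons often give half-lives of 10 to 20 minutes, so your current spacing may leave only two or three informative points.

- Standardize induction, the likeliest source of scatter. Grow cells in low-fluorescence synthetic medium to an OD600 of about 0.4 and image at 30°C. Keep your auxin dose (500 µM IAA is typical), use frozen single-use aliquots and fix the medium's pH, which affects uptake.
- Replace pads with concanavalin A-coated glass-bottom wells. You can then take baseline images, add auxin at a known time and run several strains together.
- Image every 3 to 5 minutes for the first hour, then every 15. Keep illumination low, since blue light both bleaches GFP and can damage IAA.
- Segment on a red nuclear marker with StarDist or Cellpose, aiming for at least 100 cells per strain. Outlining on GFP loses the faintest nuclei and makes decay look slower.
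- Include an untagged strain for background and solvent-only wells for bleaching. Fit an exponential with a lag and a plateau, so that slow onset or incomplete depletion isn't mistaken for a longer half-life.

Express each mutant's rate relative to that day's reference, and treat independent cultures on separate days as your replicates. Use two transformants per mutant, and check starting brightness, because TIR1 levels and substrate abundance can both affect the rate.

Before starting all twelve, run the reference against itself on three days. If the ratio varies by about 10%, four or five replicates should resolve differences of roughly 20%, though you should confirm hits in fresh runs.

If the signal is well above autofluorescence, flow cytometry in plates is faster and needs no nuclear marker, although it measures whole-cell GFP. Either way, confirm the reference and key mutants with a quantitative anti-GFP western at matching time points. Measure the full-length band and look for free GFP near 27 kDa, since the tag sometimes outlasts its partner and makes decay look slower.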